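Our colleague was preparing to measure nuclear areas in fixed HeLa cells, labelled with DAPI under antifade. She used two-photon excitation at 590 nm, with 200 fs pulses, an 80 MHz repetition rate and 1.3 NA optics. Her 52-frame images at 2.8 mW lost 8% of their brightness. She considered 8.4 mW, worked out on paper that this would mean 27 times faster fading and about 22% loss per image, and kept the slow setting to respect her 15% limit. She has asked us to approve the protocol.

The faster setting was rejected on an untested premise. Her factor of 27 assumes cubic bleaching, whereas DAPI prepared and excited this way appears to have a bleaching exponent above 1 but not above 2. Its signal exponent is approximately 1.7.

She should therefore anticipate 3–9 times faster fading over as few as eight frames. At matched photon counts, the dose multiplier is 3 raised to the difference between the exponents, or about 0.5–1.4. The cautious end means an 11% loss. If saturation allows only five times the signal, the multiplier could be 1.8 and the loss about 14%.

That is close to her limit, and these are projections from sparse evidence. Before approval, she should record signal per frame, S, and drift-corrected fading rate, k, on untouched fields of her own slides at 2.8, 5.6 and 8.4 mW. She should compare k/S, work out the frames N needed at each power, and adopt the quickest setting for which 1 − exp(−kN) stays below 0.15. Finished images at equal counts should also show intact nuclei with unchanged areas.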